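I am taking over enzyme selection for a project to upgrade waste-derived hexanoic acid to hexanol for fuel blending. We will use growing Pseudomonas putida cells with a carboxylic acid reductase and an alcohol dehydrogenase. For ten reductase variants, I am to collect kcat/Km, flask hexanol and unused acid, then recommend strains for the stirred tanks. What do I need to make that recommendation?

I need to know whether more reductase activity actually helps these cells. It does not always. For pentanediol in Corynebacterium glutamicum, MAP1040 M296E has roughly 10% of normal efficiency and an undistinguished flask titer, yet exceeds wild type by about half in batch fermentation. The leading explanation is less toxic aldehyde, while the less likely one is that more ATP and NADPH remain for the cell. Either could apply to my Pseudomonas, which must tolerate hexanal and supply both cofactors.

A full activity series would be premature in a different host. I can start with three strains in duplicate batches: the parent enzyme, the parent with a weaker promoter, and a low-kcat/Km variant that keeps up in flask hexanol, regardless of unused acid. I will want time courses of hexanol, acid, biomass and chemically trapped hexanal.

Two wins for reduced activity would send me to try variants across the speed range, with fed-batch confirmation afterward. No wins would send me back to the faster enzyme and a look at the dehydrogenase. I will recommend those six tank runs before any cuts.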